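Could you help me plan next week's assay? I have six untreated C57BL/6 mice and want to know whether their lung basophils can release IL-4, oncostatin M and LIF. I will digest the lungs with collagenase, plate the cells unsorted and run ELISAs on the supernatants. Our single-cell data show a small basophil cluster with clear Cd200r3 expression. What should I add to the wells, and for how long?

Most people would try the anti-CD200R3 antibody Ba13 overnight, but at 1 µg/mL it can leave all three cytokines at baseline in lung digests, despite that transcript. Use the anti-FcεRIα antibody MAR-1 at 1 µg/mL, which induces all three in naive preparations without priming. Harvest at 3 hours, when background is lower, because LIF is no longer elevated at 24 hours. Results differ between laboratories, so run both antibodies beside isotype and unstimulated wells first, and confirm that MAR-1 lifts IL-4 above its isotype.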